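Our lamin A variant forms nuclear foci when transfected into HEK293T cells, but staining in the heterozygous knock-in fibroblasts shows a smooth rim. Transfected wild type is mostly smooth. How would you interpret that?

The foci most likely depend on overexpression. Transfected HEK293T cells make far more lamin A than normal, and even wild type aggregates at high levels. Your variant may have a lower threshold for aggregation, but the knock-in is the better guide to its behaviour at physiological dose.

I'd work through these in order:

1. Compare variant and wild type at matched expression. Plot foci against nuclear intensity per cell, and repeat with five to ten times less plasmid. Foci at levels where wild type stays smooth support a real assembly difference.
2. Confirm that the fibroblasts express the mutant allele by sequencing cDNA and blotting for lamin A/C. If the variant is unstable, that rim could be mostly wild type.
3. Use the same antibody in both systems, then try a second epitope, because aggregates can hide epitopes. If your construct is tagged, test it untagged too.
4. Test whether wild-type lamin masks the defect, using homozygous cells or low, inducible expression in LMNA-null fibroblasts.

A smooth rim doesn't make the variant harmless, as many pathogenic lamin A variants localise normally. Score nuclear shape, blebs and emerin distribution against passage-matched controls, ideally isogenic, and try mechanical stretch if resting cells look normal. For now, I'd report that the variant forms foci when overexpressed, with none detected in heterozygous fibroblasts.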